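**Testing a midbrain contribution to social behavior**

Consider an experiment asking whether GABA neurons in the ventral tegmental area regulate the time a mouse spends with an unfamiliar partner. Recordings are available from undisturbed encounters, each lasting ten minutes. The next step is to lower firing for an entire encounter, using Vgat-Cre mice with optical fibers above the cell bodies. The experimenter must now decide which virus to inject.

Use Cre-dependent eNpHR3.0 with about 10 mW of continuous 561 nm light. Although eArch3.0 is tempting for its large photocurrents, its suppression of these cells can weaken within a minute, while halorhodopsin's can last thirty. Performance in other preparations or during short pulses does not settle which will endure in an awake animal.

The supporting data are few and not consistent between laboratories, so record a fully illuminated pilot encounter. Express firing as a percentage of that in unlit encounters, binning by seconds initially and by minutes after the first. Drift toward 100% means inhibition is failing.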